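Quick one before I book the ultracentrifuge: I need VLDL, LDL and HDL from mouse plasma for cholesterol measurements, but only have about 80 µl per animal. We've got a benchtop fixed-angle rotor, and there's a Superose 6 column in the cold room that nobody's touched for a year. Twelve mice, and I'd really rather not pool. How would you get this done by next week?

Skip the ultracentrifuge and use the Superose 6, assuming it's a 10/300 and you have an FPLC. It resolves all three classes from individual mice.

Check it today for cracks or drying, wash slowly with water, clean with 0.5 M NaOH, rinse and equilibrate in filtered PBS with 1 mM EDTA. Try spare plasma first.

Spin each sample, inject 50 µl, run at 0.3 to 0.5 ml/min and collect 0.3 to 0.5 ml fractions. Use a fluorometric cholesterol assay, as fractions are dilute, and save some plasma for total cholesterol. Twelve runs take two or three days. Keep the plasma at 4 °C, unfrozen.

If the column is dead, spin 60 µl sequentially at densities of 1.006 and 1.063 g/ml in small tubes, taking the final bottom fraction as HDL.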